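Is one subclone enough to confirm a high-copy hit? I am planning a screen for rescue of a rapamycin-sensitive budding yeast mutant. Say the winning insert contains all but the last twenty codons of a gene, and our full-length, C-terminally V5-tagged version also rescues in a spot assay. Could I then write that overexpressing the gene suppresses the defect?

Not yet, because neither plasmid makes the normal protein. One has a tag, and the other can gain a tail from the vector. Such changes make Sgv1 suppress in H3K36R yeast on caffeine although its wild-type gene fails, so check yours.

Sequence both junctions and translate into the vector up to the first stop. Then clone the complete, untagged gene with its native promoter and 3′ UTR into the same vector. Spot it alongside empty vector and both existing plasmids. Write that sentence only if it rescues comparably.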